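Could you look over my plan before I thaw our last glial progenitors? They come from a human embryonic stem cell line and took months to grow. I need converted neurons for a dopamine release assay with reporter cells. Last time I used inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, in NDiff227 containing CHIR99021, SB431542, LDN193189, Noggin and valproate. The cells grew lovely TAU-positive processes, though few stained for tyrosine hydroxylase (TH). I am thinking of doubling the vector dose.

Hold the dose steady and change the medium first. You are already making neurons, but both NDiff227 and CHIR99021 work against TH yield in glial progenitors. Save CHIR99021 for fibroblasts, which benefit from it and do best in a different base, DMEM/F12:Neurobasal with N2.

Induce with 2 µg/mL doxycycline in glial medium on the day following transduction, and keep it in thereafter. From day 3, feed B27/Neurobasal supplemented with 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Drop your five additives entirely, including during the first week. A gain of around tenfold in TH efficiency is a reasonable expectation. Experience with this recipe is still narrow, so reserve a few wells for the old one.

Judge them on day 14 by TH cells per well and the TH fraction of TAU-positive cells, backed by DDC. Include Ki67 and GFAP, since more glia will remain in cycle. Book the reporter assay for day 21 with potassium stimulation, and remember that release does not prove electrical maturity.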